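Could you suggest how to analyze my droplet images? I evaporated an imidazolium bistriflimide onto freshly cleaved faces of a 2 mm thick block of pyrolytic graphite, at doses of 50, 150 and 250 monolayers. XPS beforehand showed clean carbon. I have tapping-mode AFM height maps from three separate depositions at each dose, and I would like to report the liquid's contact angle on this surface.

A droplet's shape reflects the surface beneath it at the time of imaging. That becomes a concern when carbon is a thin evaporated coating on a support such as indium tin oxide. An ionic liquid can lift or displace such a coating, so it needs inspecting after deposition, however good the initial XPS looked.

Your sample is a block of graphite, with no coating to lose and no other material to uncover. You can analyze all three doses in the usual way.

1. Level each map using the terraces between droplets.
2. Choose isolated droplets away from cleavage steps, which can pin their edges.
3. Confirm that trace and retrace agree, so you know the tip is not dragging liquid.
4. Fit a spherical cap and calculate θ = 2 arctan(H/a), where H is the height and a is the base radius.
5. Average within each deposition, then report the mean and spread across depositions for each dose.

Give the droplet sizes alongside the angles, and attribute the result to the liquid on graphite.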